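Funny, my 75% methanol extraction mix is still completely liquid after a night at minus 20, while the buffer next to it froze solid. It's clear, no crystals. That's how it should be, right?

Yes, that's exactly right. A 75% methanol mix freezes far below minus 20 °C, whereas ordinary aqueous buffer freezes just below zero. Keep it tightly capped in a spark-free freezer and use it straight from there, holding it on ice or dry ice so that it stays cold enough to quench metabolism quickly.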